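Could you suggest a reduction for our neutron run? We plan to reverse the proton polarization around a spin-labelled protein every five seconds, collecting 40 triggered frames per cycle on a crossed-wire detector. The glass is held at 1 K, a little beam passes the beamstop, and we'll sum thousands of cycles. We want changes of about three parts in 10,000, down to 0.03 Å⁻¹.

Slow reactor drift is the usual worry, but thousands of short cycles will spread it almost evenly over your frames. Notice instead that your signal and your recording keep the same rhythm. Anything an instrument does at a fixed point in each cycle accumulates as faithfully as the signal, and removing the average takes away only what stays constant.

Here the detector could supply that rhythm, and your leaked beam would concentrate it in a few bright pixels. Depending on its sign, you could overestimate the polarization around the label or miss it altogether.

A multiwire detector's pixels can vary by about 7 × 10⁻⁴ over the cycle, with a phase that shifts between rows, probably because of the readout. This imitates a transmission change in beam spots and travels along the wires into low-Q data. Minimize the leakage, and don't normalize frames by a spot. Measure matched solvent to comparable statistics, with the same microwave cycle, trigger, frames, geometry and beamstop. Put both runs on a common scale, remove each one's own cycle mean, and subtract the solvent's remainder from the protein's at every Q.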